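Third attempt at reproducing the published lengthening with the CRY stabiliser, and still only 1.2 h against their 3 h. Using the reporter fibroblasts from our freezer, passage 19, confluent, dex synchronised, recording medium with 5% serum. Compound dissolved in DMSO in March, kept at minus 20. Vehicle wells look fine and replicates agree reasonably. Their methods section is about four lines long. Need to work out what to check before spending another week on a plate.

I'd first check whether your cells and reporter match theirs. A reproducible 1.2 h suggests the compound works, and the size of the effect can differ between cell lines. A PER2::LUC knock-in also alters a CRY binding partner, whereas Bmal1-luc and Per2-luc promoter reporters leave it native. Look in their legends and supplement, and email the first author for the line, serum level and concentration behind the 3 h figure, which may be their top dose.

Next comes serum, which can bind lipophilic compounds and lower the free concentration. If they recorded in serum-free medium, your 5% could explain the gap. Third is the stock, since DMSO absorbs water with repeated opening and compound can precipitate or degrade. Make it fresh, ideally from new powder, and freeze single-use aliquots. Passage 19 worries me least, given your healthy vehicle rhythms.

Make the next plate answer all of this together. Run fresh stock at vehicle, a third, one and three times their concentration, in both 5% and 1% serum, in triplicate. Add the old stock at your usual dose and, if you can get it, their cell line. Keep DMSO constant, ideally at 0.1%, add compound after washing out the dex, and leave it in. Record for five or six days and exclude the first 24 hours from the fit.

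If fresh stock beats old, replace the stock. If low serum or a higher dose reaches 3 h, you just need more free compound. If the curve plateaus near 1.2 h in every condition, the cells are the likely limit, so request theirs or thaw an early vial. Inspect the raw traces at the top dose, because CRY stabilisers can damp rhythms enough to make fits unreliable.

If you only need a positive control, clear dose-dependent lengthening in your own cells is enough, even if it never reaches their number.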